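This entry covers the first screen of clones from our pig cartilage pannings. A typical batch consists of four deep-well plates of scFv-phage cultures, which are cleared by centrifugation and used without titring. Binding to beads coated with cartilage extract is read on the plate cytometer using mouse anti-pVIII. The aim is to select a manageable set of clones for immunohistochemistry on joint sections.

The step that matters most is adding anti-pVIII while the supernatant is still on the beads. If you wash first, phage that have stuck nonspecifically are still stained, and productive cultures can pass as binders.

1. **Check the workflow.** Stain phage lacking scFv at 10^8 to 10^10/mL with and without an early wash, and use the order giving the flattest, steadiest background. The advice below rests on one system and may not hold for other beads, other titres or detergent washes. Include a known binder if possible, since positives may also dim.
2. **Prepare the beads.** Couple cartilage extract covalently to 300 nm carboxyl magnetic beads. Test them with antibodies to known extract proteins, because failed coupling would hide every binder.
3. **Bind the phage.** Combine 100 µL of supernatant with 40 µL of beads bearing about 200 ng of protein. Allow them to bind overnight at 4°C.
4. **Add the primary directly.** Do not spin, wash or exchange buffer. Add anti-pVIII at 1 µg/mL and shake for one hour at room temperature. Free phage are thought to mop up surplus antibody, though this is unproven. More antibody could cancel the benefit, so repeat step 1 before increasing it.
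5. **Wash now.** Spin at 8,000 × g for 10 minutes, adjusting for your plates, then discard the liquid and wash once with PBS. This removes free phage along with their antibody.
6. **Stain and read.** Use fluorescent anti-mouse secondary at about 4 µg/mL. Collect 10,000 events for a stable geometric mean.
7. **Score the clones.** Divide by the average of the control dilutions, since any well's titre is unknown. Two or more counts as a hit by convention.
8. **Confirm the hits.** Titre them, sequence them and stain joint sections, because brightness also depends on antigen abundance, yield and display. Expect a sizeable share to fail, and some weak binders to have been missed.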